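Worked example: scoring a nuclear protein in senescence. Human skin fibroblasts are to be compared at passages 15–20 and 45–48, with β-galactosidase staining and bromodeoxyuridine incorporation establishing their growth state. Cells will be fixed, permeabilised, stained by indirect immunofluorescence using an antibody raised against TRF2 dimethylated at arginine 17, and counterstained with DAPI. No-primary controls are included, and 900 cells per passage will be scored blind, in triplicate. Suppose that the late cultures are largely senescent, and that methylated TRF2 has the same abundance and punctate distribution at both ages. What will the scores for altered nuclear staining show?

I start with what the scorer sees, which is the pattern of bound antibody in each nucleus. If methylated TRF2 is unchanged, a difference between passages would have to come from something else that the antibody binds, or from how senescent cells look under the microscope.

Could the antibody recognise something else in old nuclei? Arginine 17 lies in a glycine- and arginine-rich region, and other nuclear proteins carry similar methylated motifs, so cross-reaction is possible. The no-primary control wouldn't reveal it. But background common to both ages would affect both scores alike. To create a difference, the other target would have to change with senescence and be bright enough to override the TRF2 puncta in a sizeable share of cells. Nothing here points to such a target, so I wouldn't predict that outcome, although I would want TRF2 knockdown to validate any difference that did appear.

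I also wonder about the cells themselves. Senescent fibroblasts accumulate autofluorescent lipofuscin, but it is cytoplasmic, the DAPI outline largely excludes it, and the no-primary slides would show it. Their nuclei are often larger and less regular, which could spread the puncta out and hint at the culture's age despite blinding. Still, a larger punctate nucleus remains punctate. This would change the result only if size, shape or modest dimming counted as altered staining, so I would score the antibody pattern separately from nuclear morphology.

I therefore expect similar, probably low, proportions of nuclei with altered staining at passages 15–20 and 45–48, with most showing the same punctate pattern. The late cultures will have more β-galactosidase staining and less bromodeoxyuridine incorporation, but the methylated TRF2 score should not distinguish them from the young ones.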